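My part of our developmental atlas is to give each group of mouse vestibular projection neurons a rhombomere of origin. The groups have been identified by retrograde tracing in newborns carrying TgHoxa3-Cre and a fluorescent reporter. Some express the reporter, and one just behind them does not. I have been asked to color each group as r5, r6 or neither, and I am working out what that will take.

One cross cannot supply these colors. TgHoxa3-Cre stops partway through r6, so my dark group could still come from that segment's caudal end. I will put the same reporter under MafB-Cre, which spans r5 and all of r6, and separately under Egr2-Cre, which marks r3 and r5. Groups labeled by all three are r5. Those labeled by both drivers other than Egr2-Cre are rostral r6. MafB-Cre alone suggests caudal r6, barring late Cre expression. "Neither" requires a MafB-Cre negative, with coverage confirmed in our own embryos.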